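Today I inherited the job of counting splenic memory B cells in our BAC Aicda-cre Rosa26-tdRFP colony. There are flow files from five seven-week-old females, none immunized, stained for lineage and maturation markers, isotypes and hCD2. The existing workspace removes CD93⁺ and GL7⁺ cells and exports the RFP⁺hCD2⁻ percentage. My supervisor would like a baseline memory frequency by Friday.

Seven weeks without immunization leaves little time to build memory, yet this Cre has been available throughout the development of every B cell. A little Aicda expression in immature cells can turn on tdRFP permanently without visible hCD2. Even a few percent labeled that way could outnumber the real memory cells. The workspace removes them while they express CD93, then admits them once they become mature naive cells.

So I will reopen the CD93⁺ gate and find T2 cells. For each female, I need the percentage of T2 cells that are red divided by the percentage of mature non-germinal-center cells that are red. A result close to one means development could account for nearly all the exported number, assuming constant labeling and equal survival. Experience elsewhere is mixed, which is why I must check these files.

Friday's table will show that ratio beside the frequency of RFP⁺hCD2⁻IgM⁻IgD⁻ cells with IgG or IgA staining. I will call those switched memory and note that IgM memory is missed. The old column gets renamed "labeled mature cells."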